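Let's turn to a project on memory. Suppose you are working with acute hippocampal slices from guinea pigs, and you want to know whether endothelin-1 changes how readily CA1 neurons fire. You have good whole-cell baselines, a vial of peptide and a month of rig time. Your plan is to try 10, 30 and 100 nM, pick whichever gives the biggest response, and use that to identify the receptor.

Ask yourself what else in that slice responds to endothelin. The blood vessels do, even with no blood flowing. In mouse amygdala, one nanomolar is enough to constrict them. The tissue probably shifts under the pipette, the recording degrades, and the spikes go. Pick the biggest response and you may well have picked the biggest artifact.

So you let the vessels choose your dose. First, work your stock down to 100 nM by serial dilution. Put 25, 50 or 100 microliters of that into 50 milliliters of bath, and you have 50, 100 or 200 picomolar.

Second, find a big vessel near your cell and image it before and during application, with a new slice each time. If it tightens or the tissue creeps, go lower.

Third, take the highest dose at which the vessel stays put and series resistance remains within 15 percent of baseline for half an hour. Think roughly 200 picomolar. This is the decision that matters most, so hold to it even if the effect looks modest.

Fourth, give 500 millisecond steps from zero to 500 picoamps, and measure firing frequency and threshold current, with vehicle controls on the same schedule. Your cells should still spike when pushed.

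Fifth, look for the receptor at that same dose. Try BQ-788 at 2 nanomolar for ETB and BQ-123 at 1 nanomolar for ETA. Apply each alone as well, because blocking ETB can raise firing by itself.

Couldn't those controls validate a high dose? No. Vehicle never squeezes a vessel, and a blocker prevents the squeezing, so an artifact passes both tests.

Finally, these numbers have a narrow basis in mouse amygdala, and the stretch between 200 picomolar and one nanomolar is unmapped. Trust your own vessel images, and stay open to a different receptor, or even excitation, in hippocampus.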